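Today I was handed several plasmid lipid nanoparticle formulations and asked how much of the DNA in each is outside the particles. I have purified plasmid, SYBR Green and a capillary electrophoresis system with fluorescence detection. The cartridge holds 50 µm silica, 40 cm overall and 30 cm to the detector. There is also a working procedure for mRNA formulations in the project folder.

My first instinct is to borrow that procedure, but what would I be integrating? The dye seems to reach DNA inside intact particles, and those particles have nearly the mobility of free plasmid. On bare silica with positive voltage and pressure, they would arrive together, however well mRNA separates. I could either count particles as free DNA or overlook free DNA entirely.

So my main decision is to shut down electroosmotic flow and run in reversed polarity, which should put plasmid comfortably ahead.

I'll swap the NaOH wash for a one-minute dynamic neutral coating rinse, then load 25 mM Tris, pH 8.0, with SYBR Green at 1:10,000. Each intact sample gets 10% by volume of 1:100 dye and a 10-second injection at 1 psi. I'll run at **−10 kV and 0.6 psi forward**, with 488 nm excitation and 520 nm detection.

I expect DNA near 2–3 minutes and particles near 4–7.5. If they run close, I'll explore 15–25 kV/psi, remembering that this guide is borrowed from normal polarity.

How will I know the peak is DNA? A plasmid spike should increase it in proportion, and breaking the particles should transfer signal into it. I'll try 10–50% propanol for ten minutes at room temperature before staining, and settle where release flattens. I'll skip Triton because its micelles might interfere.

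I can't simply compare areas within a trace, since each formulation shields its cargo differently. I need matrix-matched plasmid curves for intact and broken aliquots. With dilutions corrected, my answer is 100 × free concentration / total concentration.

The approach rests on little evidence, all with plasmid around 3 kb, so I must check recovery, linearity and detection limits. I'll note that "free" may include DNA–lipid complexes outside particles. If anyone later wants batch or ageing profiles, I'll return to normal polarity for its better view of subpopulations.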